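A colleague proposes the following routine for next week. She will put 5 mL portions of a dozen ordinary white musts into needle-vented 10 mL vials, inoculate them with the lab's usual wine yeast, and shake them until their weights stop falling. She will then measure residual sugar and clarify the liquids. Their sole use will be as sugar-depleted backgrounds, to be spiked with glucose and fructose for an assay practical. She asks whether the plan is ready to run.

Weight-loss readings arise as yeast turns sugar into ethanol and CO2, and the gas leaves through the needle. They show how far fermentation has progressed, but say little about the minor products left in the liquid.

That matters when vials like these are used to compare strains. Replicates then agree better at 5 mL static than at 5 mL shaken, and shaking only 3 mL gives acetic acid and acetaldehyde far above wine levels behind normal mean curves. Results are not the same in every lab, so someone planning a strain comparison should try static and shaken vials together and check both scatter and concentrations.

Here, however, the liquids will serve only as backgrounds for added sugar. Nobody will rank strains, interpret differences between replicate fermentations or measure aroma. All she needs is ordinary must fermented dry, and shaking does that well. Leaving the vials still would simply make her wait longer.

The routine can therefore run as follows:

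1. Dispense 5 mL of each must into a labelled vial and inoculate at the usual rate.
2. Cap each vial, insert the needle with its tip well above the liquid, and record the starting weight.
3. Incubate with normal shaking, for example at 175 rpm and 24 °C.
4. Weigh daily until the readings level off.
5. Measure glucose and fructose, as planned, to confirm dryness. Give any unfinished vial more time.
6. Centrifuge to remove the yeast, then sterile-filter the liquid so that surviving cells cannot consume the added sugar.
7. Record the residual sugar in each background so that students can subtract it from their spiked readings, and freeze the portions until needed.

The plan is approved as written, and she should put the vials on the shaker as usual.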